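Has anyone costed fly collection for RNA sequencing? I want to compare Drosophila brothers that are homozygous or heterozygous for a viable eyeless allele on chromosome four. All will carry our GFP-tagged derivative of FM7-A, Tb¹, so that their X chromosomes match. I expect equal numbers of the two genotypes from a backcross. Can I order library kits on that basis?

Hold the order. Treat that derivative as an X;4 translocation whose X tip and rDNA sit on an unmarked fourth. In an affected stock, balancer males with two eyeless fourths lack essential tip genes and die, so one of your groups would be empty however many bottles you raised. Their heterozygous brothers would all carry the rearranged fourth. First try another X balancer, replacing the fourth chromosomes as well so that the hidden piece is removed. Allow a few generations, and buy the kits once both kinds of male are emerging.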